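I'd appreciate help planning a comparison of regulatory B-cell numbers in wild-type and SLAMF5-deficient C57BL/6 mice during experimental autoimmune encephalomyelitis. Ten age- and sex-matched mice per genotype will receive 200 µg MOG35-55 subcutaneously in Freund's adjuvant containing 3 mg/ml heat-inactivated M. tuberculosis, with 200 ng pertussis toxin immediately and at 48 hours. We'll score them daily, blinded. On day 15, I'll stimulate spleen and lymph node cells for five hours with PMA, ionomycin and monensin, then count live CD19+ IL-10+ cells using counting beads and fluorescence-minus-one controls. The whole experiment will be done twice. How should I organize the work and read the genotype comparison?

PMA, ionomycin and monensin restimulation was developed largely for T cells and relies on cells being ready to make cytokine within hours. IL-10-competent mouse B cells meet that requirement. Adding lipopolysaccharide usually improves detection, but its omission should mainly lower counts in both genotypes. Because positives are rare, dead-cell and doublet exclusion, Fc blocking and a monensin-only sample are useful.

The adjuvant could itself expand these cells differently between genotypes. However, both groups receive it as part of the disease model, so the comparison during encephalomyelitis remains valid. Adjuvant-only groups would be needed only to claim that the difference specifically requires autoimmunity.

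The plan can proceed as written. Mix genotypes within each processing batch, collect the same nodes, and record each organ's total cell yield so that bead counts convert to cells per organ. Report both the number and the percentage of live CD19+ cells making IL-10, separately for spleen and nodes, with experiment as a blocking factor and clinical scores alongside. A rise in both measures indicates enrichment, whereas a rise in number alone suggests a larger B-cell pool. A reproducible difference means that SLAMF5 deficiency alters IL-10-competent B-cell numbers at day 15, without establishing suppressive function or a B-cell-intrinsic cause.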